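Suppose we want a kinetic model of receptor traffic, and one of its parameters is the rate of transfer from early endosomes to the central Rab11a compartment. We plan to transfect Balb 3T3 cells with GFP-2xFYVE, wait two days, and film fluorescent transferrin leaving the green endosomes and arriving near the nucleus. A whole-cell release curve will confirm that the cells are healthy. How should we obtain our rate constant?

Before you fit anything, ask whether the destination exists. In these cells, two days of 2xFYVE expression abolishes the central recycling compartment. Rab11a disperses to the periphery, and transferrin accumulates in swollen green endosomes. The effect requires PI3P binding, and the probe probably masks the lipid from proteins that build the compartment. Yet transferrin leaves the cell at its usual rate, so your health check would pass while you fitted transfer into a missing pool. Nor can you escape by choosing faint cells, which also lose their central transferrin receptor.

So take pictures first. At the expression level and time you intend to film, load transferrin for 45 minutes, fix, and stain Rab11a. By confocal microscopy, score a few dozen expressing cells, faint ones included, for a cluster of each marker beside or beneath the nucleus. Do likewise for untransfected neighbours, GFP alone and the non-binding double C215S mutant.

If clusters are rarer with the probe, try briefer or weaker expression and score again. Unless that matches the controls, we will fit our rate to a fixed time course in probe-free cells stained for EEA1 and Rab11a.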